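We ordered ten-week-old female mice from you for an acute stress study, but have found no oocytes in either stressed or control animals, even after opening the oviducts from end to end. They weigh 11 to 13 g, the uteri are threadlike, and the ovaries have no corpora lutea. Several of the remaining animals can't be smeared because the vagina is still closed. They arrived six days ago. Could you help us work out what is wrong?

These mice are almost certainly prepubertal, and the likeliest explanation is that we sent younger animals than you ordered. In common strains, 11 to 13 g fits an age of three to four weeks, whereas ten-week-old females usually weigh at least 18 g. Shipping or acute stress can disrupt cycling, but would not explain closed vaginas together with such immature tracts.

Much less likely, they are the right age but severely stunted by illness, poor nutrition or, in a mutant line, their genotype. These checks should separate the possibilities:

- Send us the order number and photos of the crate labels and cage cards, so we can trace the birth date and strain. Ask your facility to check for a swap with another delivery too.
- Weigh the remaining mice now and in three or four days, and compare with any arrival weights. Healthy juveniles should be gaining around 2 g or more a week.
- If they aren't gaining, or look hunched or dehydrated, check that they can reach food and water and have your vet see them that day.

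Please pause the experiment and treat the results so far as uninformative about stress and ovulation, since the controls couldn't ovulate either. Hormone priming would probably produce eggs, but wouldn't answer your question about adults.

The quickest way forward is a new cohort with verified birth dates, and we'll work out replacements with you as we trace the order. Allow one to two weeks for acclimation, then confirm two full cycles by daily smears. Collect on the morning after proestrus, checking a couple of controls first.

Alternatively, healthy unused mice can be kept until they really are ten weeks old, probably another six weeks or so. Keep them as a separate cohort, because shipping around puberty can alter later stress and hormone responses. I'm sorry for the time and animals this has cost you.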